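A parasite geneticist would naturally assume that a protein domain activates genes if, fused to the DNA-binding protein TetR, it lights up a reporter. In Plasmodium berghei, however, bare TetR can light the reporter too. A domain that contributes nothing may therefore pass the test.

An enzymologist may similarly count a peptide as a phosphatase's substrate when the enzyme reduces its staining for phosphate, relative to buffer. Yet a catalytically dead enzyme can also reduce staining, and the reason is unknown. Both workers have withheld an entire package while drawing conclusions about one part of it.

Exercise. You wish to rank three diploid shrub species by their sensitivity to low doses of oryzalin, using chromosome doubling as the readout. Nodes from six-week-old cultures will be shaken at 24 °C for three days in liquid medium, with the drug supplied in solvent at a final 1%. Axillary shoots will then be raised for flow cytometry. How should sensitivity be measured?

Solution. The nodes receive a package too, and a raw count assigns all its effects to one component. Oryzalin corresponds to the domain or the catalytic activity, while the solvent and agitation correspond to TetR or the rest of the enzyme preparation. A species that responds to the handling could be wrongly ranked as the most sensitive to the drug. No disabled mutant is required here, since the drug can simply be left out.

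Nodes shaken with solvent can give tetraploid and mixoploid shoots without an antimitotic. The sparse evidence suggests that this may differ even between related species, so one shared control is insufficient. Give every genotype its own concurrent drug-free group, matched in solvent, shaking, duration and subculturing. Aim for about 60 survivors in each group, and measure ploidy in one shoot from each, as well as recording mortality. Calculate treated minus control tetraploid yield, both per starting node and per survivor, and rank the species on those differences only as far as their confidence intervals allow.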